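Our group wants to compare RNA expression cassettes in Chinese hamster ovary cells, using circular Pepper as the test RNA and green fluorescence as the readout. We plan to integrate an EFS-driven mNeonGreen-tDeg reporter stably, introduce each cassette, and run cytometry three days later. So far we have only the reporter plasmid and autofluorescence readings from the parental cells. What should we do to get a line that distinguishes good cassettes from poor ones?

Find the right reporter expression level before committing to a line. Too little reporter leaves Pepper with little to protect, while too much appears to swamp degradation and lights up cells that contain no Pepper. That background would squeeze your cassettes into a narrow range.

EFS cannot be assumed safe just because it is called moderate. In transient HEK293T work it can leave controls bright and yield only about twofold activation, against about tenfold for UbC and sixfold for the weaker miniCMV. Those guides come from limited evidence with a four-copy reporter read after one day. Hamster cells, integration, a single fluorescent protein and a later readout could each change the order.

First, make stable pools with UbC, miniCMV and EFS. Give each pool either one reference Pepper cassette or an empty vector, aiming for similar aptamer levels across pools.

Next, run cytometry on day three and compute mean fluorescence with the aptamer over mean fluorescence without it. Note whether parental autofluorescence was subtracted, as subtraction enlarges the ratio. Advance the pool with the largest ratio, provided its control is close to parental cells and its positive signal is comfortably measurable.

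Then verify degradation using a reporter lacking tDeg under the matching promoter. The tag should cut fluorescence by something like 90%, with partial recovery in the proteasome inhibitor MG132. When a correctly assembled reporter is bright without aptamer, check its transcript abundance by qRT-PCR against the other pools and use a weaker promoter.

If the dark pools give too little signal, try a twelve-unit split-GFP reporter, which yields more light per molecule. For any RNA that stays in the nucleus, put a nuclear localization signal at the reporter's N terminus.

Finally, repeat the paired measurement on the clone you select, since its expression may differ from the pool average.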